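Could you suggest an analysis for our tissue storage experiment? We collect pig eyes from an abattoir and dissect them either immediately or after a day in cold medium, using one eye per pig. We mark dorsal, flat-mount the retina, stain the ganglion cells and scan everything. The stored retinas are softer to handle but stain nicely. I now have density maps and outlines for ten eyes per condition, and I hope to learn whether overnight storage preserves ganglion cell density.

Your remark about softness matters. If stored retinas leave more of their edge in the eyecup, they lose mostly low-density tissue. Averaging each map over its own outline would then flatter storage and could hide a real decline. Summing the cells would penalize storage for tissue that never reached the slide. The most useful thing you can do is fix one anatomical region for all twenty eyes.

Begin by resampling the maps to the same pixel size and removing relief cuts from the outlines. Record how far each pixel lies from the center of the optic disc and at what angle from dorsal. Take care over orientation, because the pig has a dense visual streak above the disc, and flip left eyes to match right ones.

Next, close the cuts digitally, or their differing positions will needlessly reduce the usable area. Divide each map into narrow concentric bands, put each band's pixels in angular order, discard the empty ones inside cuts, and arrange the bands as centered rows with their density values. Tears within the tissue and folds should stay where they are as missing data.

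Now superimpose all twenty masks at the disc. Average each density map over just the pixels present in every mask, and compare conditions using one average per pig. Give a confidence interval, since claiming preservation means ruling out a loss you would care about.

I can't tell you how much coverage will matter in pig tissue, so report the unrestricted averages as well. Use the union of the masks as a stand-in for an intact retina, and see whether stored mounts fall further short of its area. Look at their borders, since shrinkage or smaller eyes could also explain a shortfall. Lastly, subtract the mean fresh map from each eye's map to find consistently depleted patches.

If you plan to use far peripheral tissue, this analysis cannot vouch for it.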